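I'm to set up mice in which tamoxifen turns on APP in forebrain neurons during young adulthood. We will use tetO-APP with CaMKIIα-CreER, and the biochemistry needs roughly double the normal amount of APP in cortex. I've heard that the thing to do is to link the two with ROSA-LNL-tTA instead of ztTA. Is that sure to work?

Yes. With this driver and responder in young adults, ROSA-LNL-tTA brings total APP to two to three times endogenous in cortex and hippocampus, which covers what I need. Going by published reporter efficiency, I would have picked ztTA, but in this cross it leaves cortex without detectable human APP. Nobody knows why, and I don't need the reason to choose.

So I'll order ROSA-LNL-tTA and breed mice heterozygous for all three alleles. The cross is new to our colony, so the first litters will be my pilot, with about four induced triples, four uninduced triples and four nontransgenics. At eight weeks I'll inject fresh tamoxifen intraperitoneally, 180 mg/kg daily for five days, allowing for the loss of perhaps one in ten. I'll harvest 14 days after the first dose.

Each lane gets about 30 μg of cortical RIPA extract, and I'll include a positive lysate. I'll use 6E10 for human APP, and Y188/GAPDH relative to the nontransgenic mean for fold expression. With tamoxifen-dependent doubling on the blot, I'll expand the colony.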